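A lysosome inhibitor is meant to reveal how fast a cell recycles its contents: stop the disposal, and count the labeled packages piling up. Leave it on too long, though, and counts can move even in mutants that make no such packages, possibly through unrelated disturbances.

The chelator TPEN is meant to reveal what zinc does by taking it away. It pulls copper out of cells as well, so a copper-dependent process can pass for a zinc-dependent one. Neither readout distinguishes the intended action from the accompanying one.

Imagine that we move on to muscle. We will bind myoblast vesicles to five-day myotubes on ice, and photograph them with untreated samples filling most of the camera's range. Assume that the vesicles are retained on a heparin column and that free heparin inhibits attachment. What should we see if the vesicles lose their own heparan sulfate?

Notice that our only functional clue is an inhibitor with more than one possible action. As TPEN takes a second metal, heavily sulfated heparin takes additional binding partners. Predicting dimmer pictures may therefore credit heparan sulfate with a job it doesn't do, and our camera would clip the opposite result.

From fibroblasts we know something we couldn't deduce: heparan sulfate can oppose attachment even of heparin-sensitive vesicles. Digest it from vesicles or cells, and binding can double or better. That isn't universal across labs, so for muscle we must check.

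Incubate vesicles overnight at room temperature with heparinases I and III at 0.6 and 0.3 milliunits/mL. Repurify them alongside mock samples, confirm the loss by ELISA, and match particle counts. Then set exposure using the digested vesicles, with linear range up to five times control.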